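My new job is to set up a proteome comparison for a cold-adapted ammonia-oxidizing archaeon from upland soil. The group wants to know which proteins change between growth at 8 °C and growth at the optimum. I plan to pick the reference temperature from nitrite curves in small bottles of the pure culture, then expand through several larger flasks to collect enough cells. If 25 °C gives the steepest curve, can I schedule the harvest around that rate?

The cells I harvest will be several transfers beyond the bottles used to choose their temperature. That gap matters, because a cold-adapted soil archaeon can be fastest in its first batch at a temperature where it then slows with each transfer. I could end up using a declining culture as my reference and attributing its protein differences to cold adaptation. The decline is known in one strain and medium, so for our isolate I will count 25 °C as a candidate only.

I will do the transfers in small bottles before committing the large flasks. Triplicates at 25 °C and the next warmer setting will stay at their own temperatures, with 20% v/v going into fresh medium at 600–700 μM nitrite. I will start with three passages altogether and compare their semi-log nitrite slopes. A continuing fall disqualifies a temperature and moves my search cooler. Since the answer can drop by about 3 °C, I should reserve space near 22 °C.

I will grow the reference cells at the fastest temperature with stable rates and schedule the harvest from that stable rate.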